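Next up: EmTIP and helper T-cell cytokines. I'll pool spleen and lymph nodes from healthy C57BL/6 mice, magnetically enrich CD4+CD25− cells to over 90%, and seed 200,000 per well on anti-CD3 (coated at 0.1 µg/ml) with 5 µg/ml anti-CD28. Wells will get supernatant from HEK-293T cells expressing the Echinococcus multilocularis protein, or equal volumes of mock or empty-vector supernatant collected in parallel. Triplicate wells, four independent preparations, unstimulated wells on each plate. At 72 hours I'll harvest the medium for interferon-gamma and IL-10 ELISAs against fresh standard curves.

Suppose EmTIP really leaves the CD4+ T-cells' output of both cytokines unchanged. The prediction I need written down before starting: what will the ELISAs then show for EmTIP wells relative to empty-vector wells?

A sandwich ELISA responds to the cytokine in the medium, whichever cell made it. At over 90% purity, each well holds more than 180,000 target cells and fewer than 20,000 others. Residual CD8 or NK cells can make abundant interferon-gamma, but they are likely to be only a fraction of that remainder, while the CD4+CD25− majority is directly stimulated and includes memory cells that also make it. Moreover, the same contaminants enter both sets of wells, so their ordinary output cancels. A difference requires EmTIP to act on them selectively. If they supplied, as a rough illustration, a fifth of the signal, EmTIP would have to raise their output sixfold to double the total. That is possible, but nothing given suggests it.

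The supernatants could also contribute signal or suppress it. However, HEK-293T cells make no mouse cytokines, and spent medium and transfection residues are matched by the parallel empty-vector preparation. There is no particular reason for EmTIP to bind the assay antibodies or mask either cytokine.

The prediction to record is that EmTIP wells will match empty-vector wells for both interferon-gamma and IL-10, giving ratios of about 1 within the scatter of the four preparations. Mock wells should be similar, and unstimulated wells should be near background. Stimulated wells should contain measurable interferon-gamma, while IL-10 may be low in both groups given the light anti-CD3 coating and the removal of CD25+ cells.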